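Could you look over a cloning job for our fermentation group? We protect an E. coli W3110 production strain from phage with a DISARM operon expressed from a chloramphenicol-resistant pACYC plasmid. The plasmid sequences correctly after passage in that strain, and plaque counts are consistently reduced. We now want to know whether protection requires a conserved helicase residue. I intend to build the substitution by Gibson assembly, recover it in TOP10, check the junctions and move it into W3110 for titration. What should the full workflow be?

Plaque counts reflect the whole plasmid that survived cloning, including any changes you did not intend. If an expressed defence system burdens the first host, cells with defective copies can be the ones that form colonies. Moving such a plasmid into W3110 carries the defect along, so a harmless substitution appears to abolish protection.

The main change I would make is to transform the assembly directly into W3110. You know that it maintains the active operon, whereas the high competence and recA deficiency of TOP10 do not guarantee that.

1. Prepare competent cells of plasmid-free W3110, accepting that they may give fewer colonies.
2. Introduce the substitution into a plasmid containing only the helicase gene, and verify it.
3. Amplify that gene, and amplify the rest of the operon plasmid as two overlapping fragments. Gel-purify and assemble all three. Set up a wild-type assembly too.
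4. Transform both reactions into W3110, allow recovery and select on 25 µg/mL chloramphenicol.
5. Sequence entire plasmids from several colonies, since junction reads miss distant damage. Freeze correct clones in W3110.
6. Titre phage on the mutant, wild type, empty vector and a helicase deletion, with at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection.

If the sequences come back damaged, compare the two assemblies before picking more colonies. Assorted inactivating changes in both point towards the host. Damage confined to the mutant suggests an effect of the substitution, while the same error every time suggests a template or primer fault.

This precaution rests on limited experience with BREX, and selection against the active system is a plausible but untested explanation. TOP10 may tolerate your operon. You can find out by giving it some wild-type assembly and checking what fraction of clones are intact and active.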